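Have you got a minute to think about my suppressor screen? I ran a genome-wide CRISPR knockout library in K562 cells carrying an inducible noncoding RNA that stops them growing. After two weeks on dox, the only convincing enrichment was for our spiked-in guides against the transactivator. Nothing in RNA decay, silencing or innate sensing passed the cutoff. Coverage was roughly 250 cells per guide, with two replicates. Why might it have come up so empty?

My best bet is that no single dispensable gene is needed for the arrest. The mediators may be essential or redundant, as Argonautes often are, or the RNA may act directly by sequestering a protein. Your transactivator hits suggest coverage was adequate for strong rescue, though partial rescue could be missed.

Those guides would also score if the activated transactivator itself were toxic, so first check that cells inducing an unrelated RNA grow normally on dox.

If they do, look for pathways clustering below the cutoff in both replicates, and retest 10 to 20 genes in competition assays. If that fails, rescreen with CRISPRi for essential mediators or CRISPRa for sequestered targets, using 500 cells per guide, an uninduced arm and enough dox to inhibit growth by about 70%.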